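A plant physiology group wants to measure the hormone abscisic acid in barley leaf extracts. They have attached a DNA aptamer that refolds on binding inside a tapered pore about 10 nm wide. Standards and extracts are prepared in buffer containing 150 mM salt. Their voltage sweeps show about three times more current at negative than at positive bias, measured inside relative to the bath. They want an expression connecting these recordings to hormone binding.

Begin with a charged, ion-permeable coating whose thickness changes from h0 to h. Define x = ln(h/h0).

The same fixed charge now occupies a different volume, so its density is ρ = ρ0·h0/h. Assume that ions move more slowly in a denser coating, with diffusivity D = D0·h/h0. Then Δln ρ = −x and Δln D = x.

Greater charge density strengthens rectification, increasing the high current and reducing the low current. Greater diffusivity increases both. Using positive sensitivities a and c for charge, and b and d for diffusivity, small changes give:

Δln|Ihigh| = a·Δln ρ + b·Δln D = (b − a)x

Δln|Ilow| = −c·Δln ρ + d·Δln D = (c + d)x

The high current depends on a difference and scarcely moves when a and b are similar, however attractive its size. The low current depends on a sum, rising with expansion and falling with contraction. Holding D constant drops d and underestimates the signal. The procedure follows from this result.

1. Locate the low branch with r = log10(|I(+V)|/|I(−V)|). Here r is about −0.5, consistent with successful coating, so use positive bias.

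2. Find the sign of x by molecular dynamics or a quartz crystal microbalance, where a frequency increase suggests contraction and water loss. Expect movement of around 1 nm. The hormone's charge does not determine its direction.

3. Keep the pore radius near the coating thickness, roughly 5 nm. Doubling it can erase the response.

4. Plot Δ|I|/|Iblank| at +0.5 V against the standards, and interpolate extracts within the responsive range. Measure that range directly, because saturation may come far below the solution dissociation constant.

5. Check full sweeps throughout. Contraction should lower r, expansion should raise it, and scrambled DNA should not respond.

This model is qualitative and has been checked for few aptamers, so compare both branches for this one. It does not cover nonrectifying pores or physical blockage.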